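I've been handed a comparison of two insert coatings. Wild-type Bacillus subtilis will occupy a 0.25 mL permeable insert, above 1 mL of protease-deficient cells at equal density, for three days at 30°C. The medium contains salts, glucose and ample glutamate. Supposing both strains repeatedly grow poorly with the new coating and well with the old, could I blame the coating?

Four fifths of these cells make no protease, and all share one liquid. Such a majority can halt growth when food must first be digested, probably by starving the enzyme's makers. Bacillus on albumin can do this, though results vary among labs and organisms, and on protein I would have to check.

That requires a nutrient obtainable only through the enzyme. Here both strains take up glucose and glutamate directly, so neither is waiting on the other's protease.

I could therefore attribute the poorer growth to the change of coating. I'll keep the volumes and placement, run both coatings side by side, and read them on day three.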